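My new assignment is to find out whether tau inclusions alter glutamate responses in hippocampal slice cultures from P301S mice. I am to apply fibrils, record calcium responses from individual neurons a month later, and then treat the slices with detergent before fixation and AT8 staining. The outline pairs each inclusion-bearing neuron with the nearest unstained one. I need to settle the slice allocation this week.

An unstained cell in these images will arise in one of two ways: it had little phospho-tau, or the detergent removed what it had. That loss is known from dissociated, seeded P301S cortical cultures. Seeded P301S slices show diffuse staining too, so I should check for the same loss here. Whether the staining is harmful is unsettled, but my pairs could contain two affected neurons.

I need unseeded P301S slices, then, and non-transgenic slices with and without fibrils. Reports vary from lab to lab, so I'll reserve replicates for a pilot. Some get extracted to confirm inclusions, while their sisters get detergent-free 4% paraformaldehyde, followed by permeabilisation, AT8 and a neuronal marker. I'll measure inclusion-negative cells blind, at matched depth and settings.

Should seeding increase their AT8 beyond the spread among replicates, I'll classify unextracted and try a separate diffuse or punctate category, though it's unvalidated. If not, I'll score inclusions alone with MC1.

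Either way, unseeded P301S slices will be my reference unless the neighbours match them in staining and glutamate response.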